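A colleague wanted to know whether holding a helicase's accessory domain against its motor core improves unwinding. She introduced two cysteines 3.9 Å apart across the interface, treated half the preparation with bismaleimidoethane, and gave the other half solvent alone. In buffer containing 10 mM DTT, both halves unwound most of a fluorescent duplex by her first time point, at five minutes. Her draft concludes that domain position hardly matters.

The conclusion is premature, because both halves may be locked. At this spacing, cysteines can oxidize to a disulfide unaided, and 10 mM DTT cannot be trusted to open it. She should plan for the solvent control to be highly active, trying 10–500 nM enzyme and sampling within the first minute.

The essential repair is a reductant series. She should assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The chemical bridge withstands DTT, so a decline in the untreated mutant alone suggests disulfide opening, whereas a decline in all three suggests general inhibition. An untested starting incubation is 100 mM at pH 8 for 30–60 minutes at room temperature.

She should adopt the mildest treatment that brings the untreated-to-crosslinked ratio to a low plateau, and maintain that concentration in both reactions, since dilution may let the bond return. Evidence for such persistent disulfides is indirect and comes from one helicase, so she should also check acid-quenched, denatured, alkylated samples by mass spectrometry.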